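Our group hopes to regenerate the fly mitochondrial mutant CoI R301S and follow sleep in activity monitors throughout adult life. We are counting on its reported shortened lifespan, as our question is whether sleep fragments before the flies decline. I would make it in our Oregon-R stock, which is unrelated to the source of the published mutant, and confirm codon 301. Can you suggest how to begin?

First compare your Oregon-R culture's entire mtDNA coding sequence with the published mutant's. Confirming codon 301 would miss background variants that could alter the phenotype. The neighbouring mutation T300I loses its heat lethality when CoIII 109 is proline, an otherwise innocuous variant, although R301S won't necessarily share that dependence or have any. If the sequences differ, try females from the original maternal line, or else the nearest match. If matching proves impossible, run a small lifespan test, preferably including the original. Fill the sleep monitors only after your unmatched mutant proves short-lived.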